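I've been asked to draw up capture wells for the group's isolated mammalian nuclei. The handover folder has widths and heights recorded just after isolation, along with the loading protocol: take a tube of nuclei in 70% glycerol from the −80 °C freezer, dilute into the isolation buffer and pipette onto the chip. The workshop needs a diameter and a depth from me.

The natural first move is to add clearance to the folder's numbers. But that assumes the original buffer brings back the original size, and nuclei stored like ours can stay shrunken. I'll pencil in 0.74 times the width and 0.67 times the height, then add clearance. Those factors are only loosely established, so before ordering I'll split a preparation and measure both dimensions on at least 20 fresh and 20 thawed nuclei, using our chip surface, final buffer and loading delay. The thawed distribution will decide what the workshop gets.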